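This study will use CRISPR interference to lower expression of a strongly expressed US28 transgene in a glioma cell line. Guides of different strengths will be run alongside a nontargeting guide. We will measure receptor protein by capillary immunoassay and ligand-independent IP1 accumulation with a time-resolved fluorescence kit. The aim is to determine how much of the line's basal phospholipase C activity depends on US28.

The analysis will allow for an apparent receptor reserve. A little US28 can sustain much of the response, probably by nearly saturating downstream components. We therefore expect a tenfold knockdown to leave around half the signal. Assuming proportionality would wrongly assign much of that remainder to other sources.

1. A US28 knockout will define background, and its difference from the nontargeting control will measure total US28 dependence. No guide will substitute for it, even if protein becomes undetectable.
2. Fluorescence ratios will be converted to IP1 concentrations and normalized to cell number.
3. Lysate dilutions will establish the detection limit and each guide's remaining protein fraction, R.
4. Remaining activity will be calculated as S = (guide − knockout)/(nontargeting − knockout).
5. We will fit S = R(1 + K)/(R + K), starting K, the relative expression giving half the plateau, at 0.1.

That starting value rests on limited evidence from radiolabeling. We will inspect the fit at the lowest expression levels and interpolate directly from our measurements if it fails there.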